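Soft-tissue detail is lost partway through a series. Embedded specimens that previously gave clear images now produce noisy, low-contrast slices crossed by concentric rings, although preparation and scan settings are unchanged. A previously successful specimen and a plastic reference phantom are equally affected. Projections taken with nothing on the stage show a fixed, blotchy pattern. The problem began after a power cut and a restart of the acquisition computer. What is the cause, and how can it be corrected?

The most likely cause is a missing or invalid flat-field correction. The restart probably left the software using a default or outdated reference, or switched the correction off. Differences in pixel sensitivity then remain in every projection, producing the fixed blotches and reconstructing as rings that swamp weak soft-tissue contrast. The phantom and the previously good specimen rule out preparation.

To correct it:

- Warm up the source and let the detector reach its operating temperature.
- Check the actual voltage, current, filter, exposure, binning and detector gain against a log from a good scan, since defaults can load unnoticed.
- Acquire new dark references with the X-rays off and flat references with nothing in the beam, averaging 20 or more frames at your scan settings. Keep the brightest areas below saturation.
- Confirm that correction is enabled and the new references and defective pixel map are loaded.
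- Take another empty projection, which should now be uniform apart from fine noise. Then scan the phantom and the good specimen and compare with their earlier images.

If the pattern returns or drifts within minutes, check the detector cooling, which may not have restarted, and perform a full shutdown and restart in the manufacturer's order. If the blotches disappear but the images remain noisy, compare raw open-beam counts with earlier values. Low counts suggest reduced source output, a misaligned beam or a filter stuck in place. Call the service engineer if either problem persists, and send dark and flat images from before and after the power cut.

Keep the raw projections from the affected scans. If they were saved uncorrected and your software permits it, you may be able to reconstruct them with new, matching references. Ring removal alone is unlikely to restore the detail, so rescan any that still look worse, particularly for quantitative comparisons. In future, a quick empty projection after each restart will catch this before it costs you a scan.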